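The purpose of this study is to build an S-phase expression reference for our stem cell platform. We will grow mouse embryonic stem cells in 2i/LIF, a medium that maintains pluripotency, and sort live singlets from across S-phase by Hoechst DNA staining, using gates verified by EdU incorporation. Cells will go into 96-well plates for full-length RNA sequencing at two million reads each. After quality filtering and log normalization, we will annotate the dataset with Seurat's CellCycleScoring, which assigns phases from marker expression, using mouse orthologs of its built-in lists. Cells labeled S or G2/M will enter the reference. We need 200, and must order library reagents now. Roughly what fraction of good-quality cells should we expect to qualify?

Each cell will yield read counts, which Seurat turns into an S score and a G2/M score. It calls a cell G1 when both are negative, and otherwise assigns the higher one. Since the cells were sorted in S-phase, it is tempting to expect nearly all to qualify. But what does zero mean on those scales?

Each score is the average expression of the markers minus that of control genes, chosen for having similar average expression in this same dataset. How similar are those controls? They are drawn from broad expression bins, so the subtraction need not cancel, and both scores could sit below zero in many cells. The built-in lists also come from human tumors, and translating gene names does not establish that they track S-phase in mouse stem cells.

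That gives me grounds for doubt, but no percentage. It took an experiment to supply the outcome, which is that verified S-phase cells of this kind tend to be labeled G1 more often than not. The S calls mostly mark early replication and the G2/M calls late replication, leaving the middle poorly represented. The evidence covers few cell lines, and a species or cell-type mismatch remains only the suspected cause.

My forecast is that under half will qualify, with moderate confidence and no precise figure. I would define membership by the verified Hoechst sort and order for 200 cells plus your usual quality losses. Save the index-sort values, so that plotting Seurat's labels against DNA content on the first plate will reveal the extent of the mislabeling.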